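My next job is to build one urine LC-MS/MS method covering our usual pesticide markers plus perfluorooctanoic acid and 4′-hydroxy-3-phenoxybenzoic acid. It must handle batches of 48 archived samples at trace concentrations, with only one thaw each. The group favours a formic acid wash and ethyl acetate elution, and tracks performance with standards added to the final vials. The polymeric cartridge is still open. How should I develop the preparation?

I notice that quality would be judged entirely downstream of a step that throws material away. Whatever is preferentially removed there escapes both the measurement and its check. Brain imagers face this when they delete corrupted frames and average head motion over the rest: the figure can look reassuring without showing how much data each person lost.

My vial standards would offer that false comfort. They could look perfect while the cartridge removed a new analyte, and I would spend the archive reporting falsely low concentrations.

With this wash and eluent, Oasis HLB recovers most compounds well but only about a tenth of the phenolic acid, and it is poor for perfluorooctanoic acid too. Incomplete release is plausible but unproven. Bond Elut Plexa does far better for both, yet can lose polar neutrals, so I must test our old markers as well.

I'll put pooled urine through both, with blanks and triplicates spiked before and after extraction, using labeled analogs where the pool already contains the analyte. Where the before/after ratio is low, I'll analyse the load effluent, wash and a second elution with ammoniated methanol. I'll choose the sorbent that favours the analytes needing most sensitivity, and set spike levels afterwards.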